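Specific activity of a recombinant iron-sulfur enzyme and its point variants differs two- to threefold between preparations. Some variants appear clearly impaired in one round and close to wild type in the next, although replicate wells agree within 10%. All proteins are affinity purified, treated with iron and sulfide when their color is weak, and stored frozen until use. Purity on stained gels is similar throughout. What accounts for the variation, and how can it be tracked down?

The likeliest cause is variable cluster occupancy. Specific activity counts all the protein, but only the fraction with an intact cluster works, and a gel cannot distinguish the two. Reconstituting only the pale preparations adds a bias, because a variant that holds its cluster poorly can look impaired when untreated and normal after repair. Color is also a poor guide, since adventitious iron sulfide is dark too. Your replicate wells show only that the assay is precise within a run.

Next I'd suspect oxygen damage during handling and freezing, followed by day-to-day assay differences or errors in protein concentration.

Start by assaying retained high- and low-activity batches of the same protein on one plate. If they now agree, look at assay reagents, timing and temperature. If they still differ, spin and desalt them anaerobically, then measure protein, iron, acid-labile sulfide, the spectrum and activity on the same sample. Use one dye-based protein assay throughout, since clusters also absorb at 280 nm. Plot activity against cluster content. If activity per cluster is roughly constant, loading explains the scatter.

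To test that directly, split a fresh preparation, reconstitute one half and mock-treat the other. Assay both immediately and after a freeze and thaw. A gain on reconstitution indicates incomplete loading, while a loss after thawing implicates storage.

From then on, treat every preparation alike. For a [4Fe-4S] enzyme, a reasonable start is 50 µM protein, 5 mM DTT and five equivalents each of iron and sulfide, added slowly under anaerobic conditions and followed by gel filtration. Flash-freeze sealed, single-use aliquots with 10% glycerol. If loading stays erratic, try coexpressing the isc or suf operon and purifying anaerobically.

Compare at least three independent preparations per variant, each with a parallel wild type, and put one reference batch on every plate. Report occupancy alongside activity, before and after reconstitution, because poor cluster retention may be the real phenotype of your inconsistent variants.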